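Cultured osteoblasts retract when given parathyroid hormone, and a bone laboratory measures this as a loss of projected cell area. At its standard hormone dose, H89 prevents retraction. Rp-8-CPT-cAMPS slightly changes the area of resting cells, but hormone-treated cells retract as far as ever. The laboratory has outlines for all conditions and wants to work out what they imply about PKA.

Lower the hormone three- to fourfold while keeping the antagonist constant and retaining clear retraction in vehicle. The reason follows from competition for PKA's cAMP sites.

Let x = [cAMP]/Ka, where Ka gives half-maximal activation, and let y = [antagonist]/Ki, where Ki is the inhibition constant. In a simplified one-site model, activity is x/(1 + x) without drug and x/(1 + x + y) with it. Dividing gives the surviving fraction, (1 + x)/(1 + x + y). This equals one half when y = 1 + x, so IC50 = Ki × (1 + [cAMP]/Ka).

As cAMP grows, the surviving fraction approaches one, and a working antagonist looks useless. Less hormone can restore inhibition. H89 competes with ATP, so the drugs can disagree without any off-target action.

Measure cAMP, since receptor coupling cannot supply x. Even the Gi-linked chemokine CXCL12 promptly elevates it in CEM T cells, partly through calcium.

This model is approximate, with support mainly from T cell pharmacology. Compare retraction against drug-matched baselines, look for PKA escape with a biosensor, and confirm using an inhibitor that cAMP cannot displace.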